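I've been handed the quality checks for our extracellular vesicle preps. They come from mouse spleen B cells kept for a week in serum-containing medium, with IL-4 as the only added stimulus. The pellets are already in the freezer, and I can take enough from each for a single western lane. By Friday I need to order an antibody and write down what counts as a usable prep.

I'll order anti-mouse CD9 and build the pass rule around it. CD81 was my first thought, given that it's a familiar B-cell surface protein, but being on the cell doesn't ensure a band from the vesicles. After a week in just IL-4, neither CD81 nor CD63 blots dependably. CD81 comes up strongly with LPS, and CD63 with LPS and IL-4 together. We added no LPS, so I could end up failing perfectly good pellets.

What else do I need? Serum may bring its own CD9, which means spinning down cell-free medium as a blank. I also want a debris check, and calnexin, near 90 kDa, can share a lane with CD9, at 22–27 kDa, if I cut the membrane around 50 kDa. I'll load roughly 10 µg without reducing agent.

Usable will mean CD9 well above the blank, with calnexin visible only in a lysate control. If CD9 is blank too, I'll check a known positive before blaming the prep. This marker preference rests on little evidence, so I'll try one pellet first.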